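When antibody against Ly6G alters allergic lung inflammation in mice, a quick reading credits neutrophils, its intended targets. Yet many eosinophils there carry Ly6G and can disappear too, probably by direct depletion. Removing cells by a marker tests the function of everything that bears it.

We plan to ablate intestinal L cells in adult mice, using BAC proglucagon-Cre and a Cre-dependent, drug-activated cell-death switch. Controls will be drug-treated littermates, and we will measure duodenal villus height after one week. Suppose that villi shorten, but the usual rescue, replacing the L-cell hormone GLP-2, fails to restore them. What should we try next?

Trying another hormone assumes that only L cells died. But Cre, like the antibody, chooses its victims by one criterion, and losses among other cells would inflate the apparent role of L cells.

There is a candidate counterpart to the eosinophil. This driver also recombines in hormone-negative mesenchymal cells that emerge postnatally in villus cores. They can apparently drive the phenotype of a tumour suppressor knockout, although the effect of killing them is unknown.

The next step is to map the driver with a permanent reporter in unablated adults. Stain for GLP-1, vimentin and α-smooth muscle actin, since chromogranin A, HuC/D and CD45 would leave these cells nameless. Give the lamina propria its own full count, then ask whether ablation removes its labelled cells. If so, repeat with an epithelium-restricted endocrine driver before testing more hormones.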